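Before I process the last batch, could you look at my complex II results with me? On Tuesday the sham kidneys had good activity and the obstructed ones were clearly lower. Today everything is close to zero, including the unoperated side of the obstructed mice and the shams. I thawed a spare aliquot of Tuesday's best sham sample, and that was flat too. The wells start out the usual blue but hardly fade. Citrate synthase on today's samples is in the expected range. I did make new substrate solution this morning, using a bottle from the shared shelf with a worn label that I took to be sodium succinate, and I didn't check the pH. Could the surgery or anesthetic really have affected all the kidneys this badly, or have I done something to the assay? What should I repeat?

This is almost certainly the assay, and the new substrate is the prime suspect. Surgery or anesthetic can't explain Tuesday's good sample going flat, and normal citrate synthase suggests today's preparations are sound. Hold the last batch for now.

The bottle may have been another compound, or succinic acid, which could acidify a weakly buffered reaction. Assuming your dye is DCPIP, the usual blue argues against strong acidification, as it turns pink in acid, so I favor the wrong compound. Make fresh substrate from clearly labeled sodium succinate, allowing for its hydration state, and adjust to pH 7.4.

Test Tuesday's sham with the fresh solution, this morning's solution and no substrate, adding Tuesday's solution if any remains. Include fresh substrate plus 10 mM malonate to confirm that the fading is complex II. If fresh succinate restores the rate, you have your answer. If it doesn't, replace the electron carrier (decylubiquinone or PMS, whichever you use), then check the buffer and that no inhibitor went into the master mix.

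Once the control works, rerun today's samples, preferably from unthawed aliquots, with about ten minutes of succinate preincubation to activate the enzyme. Keep that step identical across batches, and put a sham aliquot on every plate. You shouldn't need to repeat any surgery.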